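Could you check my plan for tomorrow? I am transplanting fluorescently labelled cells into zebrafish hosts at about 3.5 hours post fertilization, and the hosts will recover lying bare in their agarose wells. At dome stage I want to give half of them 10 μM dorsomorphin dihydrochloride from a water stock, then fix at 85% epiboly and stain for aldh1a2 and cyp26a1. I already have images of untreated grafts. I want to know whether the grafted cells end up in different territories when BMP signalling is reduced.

These staining patterns arise because BMP signalling promotes ventral fates, so dorsal territories expand when enough inhibitor reaches the cells. With this salt, dose and stage, the response is reported to be much weaker in embryos still inside their chorions, which is why you would normally remove them first. Your hosts are already bare for transplantation, so that concern does not apply. Go ahead as planned.

1. Thaw an aliquot of 10 mM aqueous stock.
2. Coat dishes thinly with 1% agarose in E3, since a thick layer dilutes the drug.
3. Add 5 mL of E3 to each dish, with 5 μL of stock for treatment or 5 μL of water for controls.
4. Discard damaged hosts and divide the rest randomly. Include ungrafted siblings under both conditions to reveal any effect of the surgery.
5. At dome stage, move up to about 30 embryos into each dish with a wide, fire-polished glass pipette. Keep them submerged and carry over little medium.
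6. Incubate in the dark at 28°C until 85% epiboly, judged by morphology, and photograph the grafts.
7. Fix overnight in 4% paraformaldehyde at 4°C, wash, and store in methanol until staining.
8. Leave a few siblings unfixed to check for elongation at early somite stages and tail defects at one day.

Expect moderate dorsalization. The strong dorsal aldh1a2 domain should extend towards the ventral midline, and ventral cyp26a1 should disappear. Score that ventral domain specifically, because the margin and anterior neurectoderm also express cyp26a1. Then compare graft positions relative to these territories in treated and control hosts.

If the response is weak, check the stock and timing before cautiously raising the dose, since higher concentrations increase the risk of off-target effects.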